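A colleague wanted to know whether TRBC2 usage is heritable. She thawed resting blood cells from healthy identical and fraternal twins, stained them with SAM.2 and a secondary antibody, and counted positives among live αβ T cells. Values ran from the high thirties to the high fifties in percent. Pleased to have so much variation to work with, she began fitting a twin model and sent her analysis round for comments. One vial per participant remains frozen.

The model should wait, because some of that spread may come from detection. SAM.2 can miss dim TRBC2+ cells to a different degree in each donor, and the model would attribute this to genes or environment. Reports on the clone are mixed, so she should test it locally.

Using spare healthy cells, she should pair it with conjugated JOVI.1 for TRBC1, excluding secondary cross-reactivity and any weakening of JOVI.1. Among live CD3+TCRγδ− singlets, more than a few percent double negatives alongside well-resolved TRBC1 points to undercounting. Renormalizing to single positives would leave bias behind.

She should then thaw the twins' vials only after finding a reagent, perhaps JX1.1, that gives two distinct clusters and closely matches the TRBC1-negative percentage. The trait to model is 100 × TRBC2+ αβ cells / all αβ cells.

If none qualifies, these healthy cells permit inference from the TRBC1-negative fraction, given two clean peaks. Any later patient cohort would require dual staining, owing to artifactual TRBC1-dim subsets and tumors without either chain.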